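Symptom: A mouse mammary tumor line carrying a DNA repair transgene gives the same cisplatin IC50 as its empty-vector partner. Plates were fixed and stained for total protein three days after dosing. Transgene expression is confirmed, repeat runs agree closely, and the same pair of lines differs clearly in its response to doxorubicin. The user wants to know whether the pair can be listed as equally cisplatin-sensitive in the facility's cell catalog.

Action: First compare 72- and 120-hour exposures in three independent runs, adding lower doses and keeping untreated wells growing. Calculate IC50(transgene)/IC50(vector) for each duration. With carboplatin, early overlap can conceal substantial resistance, probably because fatally damaged cells remain attached and stainable for days. Support is limited, and extension to cisplatin is an inference, so let the later plates decide. Neither reproducibility nor the doxorubicin difference shows that three days is sufficient for cisplatin. Until then, list only that no difference was detected at 72 hours and that longer exposures remain untested.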